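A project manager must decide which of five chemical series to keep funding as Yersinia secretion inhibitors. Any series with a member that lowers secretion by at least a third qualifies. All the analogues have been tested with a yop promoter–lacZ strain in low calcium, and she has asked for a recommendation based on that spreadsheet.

Reduced export triggers feedback, which lowers LacZ. Feedback apparently requires around 70% inhibition, so analogues giving zero and 40% can produce identical readings. No cutoff separates identical readings, and a qualifying series could therefore lose its funding.

Before recommending anything, measure supernatant YopM–β-lactamase activity for every analogue. Above a nonsecreting control, density-corrected activity scales with export, so inhibition equals 1 − (analogue − control)/(vehicle − control). Judge each series on those values, confirmed on gels. The 70% figure is tentative, and plotting LacZ against your secretion measurements will check it.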